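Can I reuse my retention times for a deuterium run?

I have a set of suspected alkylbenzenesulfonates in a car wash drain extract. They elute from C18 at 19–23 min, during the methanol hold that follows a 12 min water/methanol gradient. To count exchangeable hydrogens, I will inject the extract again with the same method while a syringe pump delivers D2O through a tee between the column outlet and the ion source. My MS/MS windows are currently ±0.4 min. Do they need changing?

Keep your windows. Retention becomes a concern when the separation itself runs in D2O/MeOD. Under those conditions, surfactants with long apolar tails that normally leave during the methanol hold can appear many minutes sooner, near the end of the gradient. Your D2O enters after the column, so the compounds still separate in ordinary water and methanol, and that effect cannot occur.

Inject a standard with the tee and pump running to check for any small timing offset from the plumbing. Then center the ±0.4 min windows as usual.

What needs updating is the precursor list. With n hydrogens on O, N or S, full exchange adds (n−1) × 1.00628 to a negative ion and (n+1) × 1.00628 to a positive one. A simple alkylbenzenesulfonate anion should not change mass. Because ordinary solvent is still present, include partly exchanged forms for candidates with more sites.

Isolate about 1 m/z, remembering that carbon-13 lies only 0.0029 Da below a single deuterium shift. Pair the peaks by retention time, accurate mass and corresponding fragments.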